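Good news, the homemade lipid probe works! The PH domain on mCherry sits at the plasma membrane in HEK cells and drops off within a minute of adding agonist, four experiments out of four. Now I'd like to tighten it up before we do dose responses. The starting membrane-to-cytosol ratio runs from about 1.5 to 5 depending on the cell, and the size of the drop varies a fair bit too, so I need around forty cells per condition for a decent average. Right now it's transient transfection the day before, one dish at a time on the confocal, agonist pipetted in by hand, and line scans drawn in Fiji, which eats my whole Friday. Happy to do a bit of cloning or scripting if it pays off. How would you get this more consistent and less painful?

I'd make a stable line with a built-in membrane marker and automate the analysis. Much of your spread probably comes from expression level, since excess probe raises the cytosolic signal and can buffer the lipid.

Start with the script, because you can test it on existing movies. Replace line scans with mean cytosolic intensity, which rises as the probe leaves the membrane and is much less sensitive to movement. Segment cells with Cellpose or a Fiji threshold, shrink each mask by about a micron, exclude the nucleus, subtract background and divide by each cell's own baseline. Plot response against starting brightness to choose an expression window, then keep that window fixed.

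For the line, put the probe and a GFP-CAAX marker in one lentiviral vector, separated by P2A with the marker last, and sort a narrow, dim population. The marker gives you a membrane mask even after the probe leaves. Allow three to four weeks. Meanwhile, or if sorting is awkward, use a quarter as much probe DNA, topped up with empty vector. If the receptor is transfected too, make it stable as well.

Move to eight-well glass chambers coated with poly-D-lysine, keeping density and temperature constant. Add an equal volume of prewarmed 2x agonist, which mixes far more reproducibly than a small drop. With a 40x objective and focus lock, record 30 seconds of baseline and three minutes of response, at a frame every two to three seconds. One field should give you twenty or more cells.

For dose responses, seven half-log doses plus vehicle fill one slide. Finish each well with saturating agonist, or about 5 µM ionomycin if this is a PIP2 probe, so you can scale each cell to its own maximum. Ionomycin has the advantage of bypassing receptor desensitization. Repeat on three days, shuffling the dose order, and fit an EC50 for each day.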